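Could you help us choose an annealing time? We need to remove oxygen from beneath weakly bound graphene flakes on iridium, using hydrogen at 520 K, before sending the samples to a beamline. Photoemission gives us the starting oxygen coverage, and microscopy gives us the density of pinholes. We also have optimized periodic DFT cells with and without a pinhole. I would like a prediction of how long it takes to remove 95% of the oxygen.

Plan on getting two times. Your data don't locate the graphene laterally during annealing, and film position can move a barrier by around 0.7 eV, enough to make a single estimate useless. Ordinary relaxation assumes the whole flake slides to suit each intermediate, while freezing prevents it from rising.

1. From your optimized cells, prepare a fully relaxed series and another with all graphene x and y coordinates fixed but z free. Let the adsorbates and upper iridium layers move in both.
2. Find nudged elastic band barriers for hydrogen entry through a pinhole, dissociation, water formation and escape, each at its relevant coverage. Add an uncovered reference, and never combine energies across series.
3. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), accounting for pressure, site area and pinhole density. Integrate each model until 5% of the oxygen remains.
4. Scale forward and reverse constants in pairs to find which steps set that time.

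If the times agree, sliding doesn't affect your schedule. Otherwise, report the range and start from the longer one. Absolute computed rates can be off by orders of magnitude, so check a spare sample by photoemission.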